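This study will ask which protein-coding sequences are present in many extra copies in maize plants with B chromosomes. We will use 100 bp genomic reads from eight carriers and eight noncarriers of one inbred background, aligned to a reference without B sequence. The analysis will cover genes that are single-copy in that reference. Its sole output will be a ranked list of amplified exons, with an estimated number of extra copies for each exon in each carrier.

We will use the standard comparison of read depth. That approach can mislead when depth is used to infer structure, because duplicates that retain introns can show excess only over exons and be mistaken for retrocopies. Our output concerns the amount of exon sequence and makes no statement about how the copies are built or how they arose. An amplified exon belongs on the list in either case, so the short reads are sufficient.

1. We will align all sixteen samples to the same reference with identical settings and filters, and calculate mean depth for every exon in the gene set.

2. We will divide each exon's depth by that plant's genome-wide mean. This puts plants sequenced to different depths on a common scale, on which an ordinary single-copy diploid locus lies near 1.

3. We will average the scaled values of the noncarriers to obtain a baseline for each exon. This comparison accounts for duplicates on the ordinary chromosomes, which could otherwise be attributed to the B.

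4. For each carrier and exon, we will divide scaled coverage by the baseline to obtain the ratio R. Carriers will be kept separate, since plants can have different numbers of B chromosomes.

5. We will estimate extra copies as 2R − 2. A ratio of 5, for example, would correspond to eight extra copies. Where the noncarrier baseline is below 1, we will use twice the carrier's scaled coverage instead.

6. We will retain exons with R of at least 3. This screens out simple duplications and omits sequences with fewer than four extra copies, which suits our interest in strongly amplified sequence.

We will rank the retained exons by their mean estimate across carriers and report them as amplified exons, with coordinates, gene names and the values for each plant.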